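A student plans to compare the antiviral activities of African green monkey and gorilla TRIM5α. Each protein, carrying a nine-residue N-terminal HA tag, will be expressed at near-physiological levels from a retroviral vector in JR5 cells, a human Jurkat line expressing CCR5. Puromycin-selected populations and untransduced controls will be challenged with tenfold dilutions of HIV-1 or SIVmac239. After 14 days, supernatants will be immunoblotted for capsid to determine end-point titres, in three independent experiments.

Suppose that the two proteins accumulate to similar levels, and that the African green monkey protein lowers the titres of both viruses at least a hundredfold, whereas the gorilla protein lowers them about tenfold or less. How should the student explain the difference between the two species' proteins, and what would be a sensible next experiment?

TRIM5α restricts retroviruses by assembling on the incoming capsid, which it recognizes through variable loops in its C-terminal B30.2/SPRY domain. With similar protein levels in the same cell line, a difference in potency points to the proteins themselves.

The HA tag deserves consideration because it lies near the RING domain and could affect ubiquitination or turnover. However, it is far from the capsid-binding surface and is identical on both proteins, and the monkey protein's strong restriction shows that it is compatible with function. To explain the ranking, it would have to selectively impair the gorilla protein despite similar accumulation and a well-conserved N-terminal region. That is unlikely.

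The assay also follows spreading infection for 14 days and reads out in tenfold steps. Modest differences per cycle can compound, so the titre shifts should not be equated with binding affinities or single-round restriction. A tenfold shift is only one dilution step, but a reproducible gap between that and a hundredfold or more, for both viruses, supports the ranking.

The likeliest explanation is that the African green monkey protein recognizes both capsid lattices more effectively, owing to species differences in its SPRY domain. The V1 loop is the leading candidate, since it carries an insertion of about 20 residues in African green monkeys, whereas the gorilla protein resembles the weakly restricting human one. Such divergence is consistent with selection by different ancestral retroviruses.

A sensible next experiment is to exchange the SPRY domains reciprocally, followed by V1 alone, and compare the chimeras with both parents at matched expression. Single-cycle reporter infections would measure early restriction directly, and an untagged parental pair could be included cheaply. Potency should largely follow the monkey SPRY domain. If it does not, the coiled-coil, B-box and RING regions, which govern assembly and effector activity, become the next candidates.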